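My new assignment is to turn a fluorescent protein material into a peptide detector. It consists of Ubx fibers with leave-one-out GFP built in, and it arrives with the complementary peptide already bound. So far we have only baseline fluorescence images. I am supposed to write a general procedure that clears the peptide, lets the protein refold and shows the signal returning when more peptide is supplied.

The usual choice is low-salt acid, so that repulsion expels the peptide, but it can leave the sensor unresponsive. As the pH rises, acidic residues bordering the vacated site apparently bind the positive Ubx and obstruct it. I will screen that attraction by both stripping and refolding in 1.0–1.25 M NaCl. I should not economize with 0.5 M, which fails to restore binding, or overshoot to 1.5 M, which raises background. Support for this window is limited, so I will verify it by comparing treated fibers with and without added peptide.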